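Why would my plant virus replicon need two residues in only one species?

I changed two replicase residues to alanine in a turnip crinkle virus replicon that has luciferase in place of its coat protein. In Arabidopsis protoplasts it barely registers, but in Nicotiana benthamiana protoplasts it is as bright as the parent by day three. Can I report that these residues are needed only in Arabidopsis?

That could mislabel a requirement both plants share. Replicases make mistakes, and a rare copy that regains the parental sequence can take over within a protoplast and supply your light.

First sequence the Nicotiana RNA. DNase-treat samples from each day, run RT-PCR across both codons with a no-RT control, and compare the chromatograms with your input transcript's. If parental peaks grow, the mutation is costly there too, and brightness does not measure its fitness. Repeat from a fresh, verified clone, since trace contamination looks the same.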